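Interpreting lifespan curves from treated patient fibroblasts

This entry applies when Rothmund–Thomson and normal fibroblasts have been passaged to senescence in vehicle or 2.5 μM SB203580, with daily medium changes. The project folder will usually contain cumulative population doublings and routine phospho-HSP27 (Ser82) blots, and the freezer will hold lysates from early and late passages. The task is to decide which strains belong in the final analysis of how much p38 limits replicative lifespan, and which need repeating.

Base inclusion on MK2 activation. Phospho-HSP27 can persist in these patient cells despite p38 blockade, so screening by it could discard valid curves.

1. Retrieve each strain's vehicle and drug lysates from young, cycling cultures, because senescence alters p38 activation.
2. Probe total MK2, resolving 45–50 kDa clearly. MK2 is a direct p38 substrate, whereas several kinases can phosphorylate HSP27.
3. Require a vehicle doublet, because the upper, activated band must be present before its loss means anything. Otherwise, mark the strain inconclusive.
4. Include strains in which treatment removes the upper band and leaves the lower. This confirms inhibition even if phospho-HSP27 falls only in the normal control, so a higher dose is unwarranted.
5. Where the upper band persists, check the stock and dosing before repeating. An unchanged lifespan says little about p38 if it remained active.
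6. For included strains, subtract vehicle from treated final population doublings to estimate the effect. Report both blots alongside, because their disagreement is unexplained and documented in few strains.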